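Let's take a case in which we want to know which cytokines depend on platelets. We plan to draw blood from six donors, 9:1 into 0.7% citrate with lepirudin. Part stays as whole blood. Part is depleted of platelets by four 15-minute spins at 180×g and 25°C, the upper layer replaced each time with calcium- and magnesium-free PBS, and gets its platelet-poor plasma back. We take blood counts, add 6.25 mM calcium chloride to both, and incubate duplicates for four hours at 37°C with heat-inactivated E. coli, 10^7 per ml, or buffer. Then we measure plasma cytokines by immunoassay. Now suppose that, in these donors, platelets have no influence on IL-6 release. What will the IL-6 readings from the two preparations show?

We will see about the same IL-6 in both preparations: low with buffer, and strongly raised with E. coli, probably into the nanogram per millilitre range. Donors will differ in the size of their response, but each donor's depleted sample should lie close to the matching whole blood.

The IL-6 made over these four hours comes mainly from monocytes. At 180×g they settle with the red cells and other leukocytes, while most platelets stay in the upper layer that we remove. Returning the plasma restores complement and LPS-binding protein, and both preparations receive calcium, with lepirudin preventing clotting. We therefore have essentially the same responding cells meeting the same stimulus.

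We might wonder whether an hour of spinning, which only the depleted blood undergoes, could itself activate or exhaust those cells. To matter, it would have to induce substantial IL-6 or impair the response to a strong bacterial stimulus. These spins are gentle, at room temperature, and in citrate or calcium-free buffer, which restrains activation. Monocytes respond well to bacteria even after the harsher handling of routine density-gradient isolation. We would expect any shift to be small beside the rise caused by E. coli, and our buffer samples and blood counts would reveal appreciable activation or cell loss.

With platelets playing no part, we should find a depleted-to-whole-blood ratio near one, and we would read IL-6 release as platelet-independent.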